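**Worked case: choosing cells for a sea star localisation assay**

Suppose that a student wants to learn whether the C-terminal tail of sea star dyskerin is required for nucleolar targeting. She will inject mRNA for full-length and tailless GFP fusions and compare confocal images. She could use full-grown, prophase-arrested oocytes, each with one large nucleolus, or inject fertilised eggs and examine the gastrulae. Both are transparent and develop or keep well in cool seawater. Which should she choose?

Poor imaging through yolk is the customary concern with eggs, but both of these preparations are transparent.

The more important difference is whether the target is built before or after the probe is supplied. A structure under construction draws on whatever parts are available, labelled ones included. A completed structure may offer only the places that its residents give up, and for a stable component there may be very few.

The arrested oocyte presents a completed nucleolus, while the embryo makes nucleoli afresh as its cells divide. In the oocyte, both fusions might remain diffuse. The student could then decide that dyskerin is not nucleolar in this animal or, looking only at the mutant, that its tail is essential.

The grounds for this suspicion come from Xenopus. There, tagged Gar1 and Nhp2 join the nucleoli of full-grown oocytes, yet their partners dyskerin and Nop10 show no detectable accumulation, probably because their sites are filled and exchange slowly. Dyskerin does accumulate in frog embryos. The evidence is limited, and sea stars may differ.

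She should therefore begin with embryos, testing the full-length fusion in a few oocytes alongside and using fibrillarin as a positive control. Frog doses will not transfer to such small eggs, so she should titrate to the lowest clearly visible signal and image after nucleoli appear. Only where full-length dyskerin gives a background-subtracted nucleolar-to-nucleoplasmic ratio clearly above one should she go on to score the tailless version.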